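When you build stable FUCCI-4 lines to follow the cell cycle over days, the histone marker H1-Maroon1 may slow proliferation, a concern in lentivirally transduced U2OS cells. Using both plasmids unchanged then risks distorting the timing you want to measure. The size and cause of the slowdown are not established, and viral dose or selection could be responsible rather than the fusion.

You do not need this marker for staging. In U2OS and MCF7, the Cdt1, SLBP and Geminin reporters distinguish G1, S, G2 and M without it. Deleting it is cheap, so make that the default for new stable lines of other cell types too. Keeping all four reporters is fine if your line already matches parental growth and phase timing, or serves only to set up imaging channels.

One way to remove H1-Maroon1 is to cut the mTurquoise2-SLBP plasmid with EcoRI, gel-purify the backbone, religate and sequence the junction. For selection, you can insert SV40-driven resistance cassettes at the MluI sites, neomycin in one vector and hygromycin in the other. Select transduced cells for four to seven days in 200 µg/mL G418 and 150 µg/mL hygromycin, adjusting from kill curves. Count the new line beside parental cells for three to four days. If it lags, revisit viral dose, selection and the remaining reporters.

Sorting holds a separate trap. In U2OS and MCF7, cells brightest for both Cdt1 and SLBP resemble well-expressing G1 cells but carry markers of quiescence or senescence, including low Ki67 and high p21. In U2OS, they cycle markedly later than G1 cells, and some stay arrested for days. Leave them out whenever you want cycling G1 cells, in other lines as well. One workable approach is to sort at least 48 hours after splitting, taking cells with low Geminin, low Cdt1 and moderate SLBP as G1.

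For imaging without the histone marker, you can segment nuclei on the three merged channels. This misses nuclei during cytokinesis, so inspect tracks across divisions.

Build your line by deleting H1-Maroon1 before packaging, then sort on the other three reporters with the double-bright cells kept out of the G1 gate.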